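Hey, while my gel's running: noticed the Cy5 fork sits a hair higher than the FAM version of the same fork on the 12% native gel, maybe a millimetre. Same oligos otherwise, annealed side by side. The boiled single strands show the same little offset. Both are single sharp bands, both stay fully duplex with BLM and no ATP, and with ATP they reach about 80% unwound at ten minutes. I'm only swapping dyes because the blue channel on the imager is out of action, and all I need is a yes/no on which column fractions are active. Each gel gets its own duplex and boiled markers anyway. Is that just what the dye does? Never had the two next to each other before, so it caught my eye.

Yes, that's just the dye. Cy5 is bulkier than FAM and carries a different charge, whereas FAM adds negative charge, so Cy5-labelled DNA commonly runs a touch slower. Seeing the same offset in the boiled strands is exactly what you'd expect from that.

You've also already done the comparison that matters: both forks are clean, stay duplex without ATP and unwind to the same extent. With duplex and boiled markers on each gel, go ahead and screen your fractions with the Cy5 fork under the same conditions.

One handy thing for the red channel is to use Orange G or plain glycerol in the loading buffer, since bromophenol blue and xylene cyanol can fluoresce there and obscure a band.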